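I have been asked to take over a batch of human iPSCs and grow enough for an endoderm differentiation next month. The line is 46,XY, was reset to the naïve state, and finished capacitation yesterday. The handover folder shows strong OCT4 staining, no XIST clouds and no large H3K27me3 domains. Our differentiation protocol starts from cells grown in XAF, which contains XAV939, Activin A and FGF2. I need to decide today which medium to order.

Would a month in XAF cost me anything? It could with freshly capacitated female cells, whose newly inactivated X tends to lose XIST and its H3K27me3 domain faster in XAF than in E8. That concern requires an inactive X, though, and this line is XY. Its only X is active, so the absent clouds and domains are just what I should see. I have no silencing to preserve and no reason to alter the protocol. I will order XAF, expand as usual, and run our routine pluripotency and karyotype checks.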